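In FeS tubes inoculated from a spring iron mat, Gallionellaceae reach a much larger share of the bacteria when liquid medium covers an FeS-free shelf beside the plug. With the usual semisolid overlay, expect under a tenth of bacterial 16S copies, leaving many contaminants to remove. A shelf gives a large majority at high dilution, and liquid over a flat plug falls in between.

In uninoculated tubes, the shelf keeps oxygen and Fe(II) near spring levels, whereas the semisolid oxide band is low in both and a flat plug's surface has almost no oxygen. The shelf probably beats the flat plug because cells settle where they have oxygen, but it may instead keep them from sulfide that inhibits them or feeds competitors. Build the shelf either way.

1. Match the medium to your site's Na, K, Mg, Ca, inorganic carbon and pH, and supply 0.19 mM ammonium and 0.29 mM phosphate. In shelf tubes, this enriches better than modified Wolfe's mineral medium, though the responsible ingredient is unknown.
2. Set 1–2 mL of medium containing 0.5% agarose in a 10 mL screw-cap tube.
3. Mix FeS suspension 1:1 with medium, add 1.3% agarose and autoclave. Tilt the tube about 45° and set 0.5–0.8 mL on one side, leaving exposed base as the shelf.
4. Add 4.0 mL of agarose-free medium. An air headspace is workable and gives roughly 75 µM oxygen at the shelf.
5. Inoculate 100 µL of 10^-4 to 10^-6 mat dilutions, and incubate near site temperature for 14 days.
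6. Measure the Gallionellaceae share in shelf precipitates by qPCR, expecting a minority at 10^-4.
7. For a workable route to isolates, take the best tube through three or four dilution series to 10^-7. Check purity and identity, because the method can miss the site's most abundant lineage.

The advantage holds for a Gallionellaceae-rich carbonated spring near 30°C and pH 6, and appears to extend to iron-bearing saline groundwater and other spring material. It isn't established for sparse populations, low-oxygen populations or much hotter sites.

For a different system, inoculate identical dilutions into duplicate shelf and semisolid tubes, matching medium and volume, alongside uninoculated blanks. After 14 days, compare whole-tube Gallionellaceae copies and shares, counting only copies well above those inoculated as growth. This shows which design works better, not why. Use the shelf if it wins beyond duplicate scatter, and otherwise keep semisolid tubes. If neither grows, measure oxygen and Fe(II) where oxides collect and try less dilute inocula.

Keep semisolid tubes for growing strains shown to need under about 25 µM oxygen, maintaining strains thriving there, or viewing growth bands. Otherwise, start with the shelf.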